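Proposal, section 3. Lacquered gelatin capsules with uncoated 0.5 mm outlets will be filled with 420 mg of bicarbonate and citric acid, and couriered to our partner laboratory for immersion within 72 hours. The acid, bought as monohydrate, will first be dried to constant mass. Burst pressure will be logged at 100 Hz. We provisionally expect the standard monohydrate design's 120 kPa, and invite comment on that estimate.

Review. The estimate treats burst pressure as a fixed property of the outlet, although the outlet is lying in liquid while the gas forms. For a part that grows weaker with exposure, the failure load depends on the time taken to reach it, and a figure borrowed from a faster system will be too high.

These capsules will be slower than the standard design. Lacquer admits little water, and drying strips out the internal supply that helps the powders react. Expect something nearer 50 kPa, probably because the gelatin has longer to soften. The partner laboratory could easily blame transport for a loss that was there before dispatch.

Please delete the acid-drying step and control the atmosphere instead. Specify mixing, filling and sealing at 15–19% relative humidity, with foil pouches closed in that air and heat-sealed. Ship at room temperature, without cold packs or desiccant, which embrittle shells. The proposal can then reasonably predict near-fresh pressure with later firing, to be verified on at least five fresh and five shipped capsules.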